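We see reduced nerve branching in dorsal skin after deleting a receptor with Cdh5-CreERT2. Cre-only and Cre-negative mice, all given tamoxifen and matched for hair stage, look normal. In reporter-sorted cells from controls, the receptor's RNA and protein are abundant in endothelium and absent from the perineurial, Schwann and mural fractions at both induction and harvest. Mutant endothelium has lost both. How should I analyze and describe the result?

Most people would compare branch counts between genotypes and attribute the difference to endothelium, and here that is right. This driver becomes ambiguous when perineurial cells, which it also recombines, express the targeted gene and lose it. Your receptor is absent from them and from the other labeled non-endothelial cells, so they have nothing to lose. You can proceed without a second driver. Score branching blind, treat each mouse as one replicate, show the expression data, and report that the receptor is needed in endothelium for normal nerve branching.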